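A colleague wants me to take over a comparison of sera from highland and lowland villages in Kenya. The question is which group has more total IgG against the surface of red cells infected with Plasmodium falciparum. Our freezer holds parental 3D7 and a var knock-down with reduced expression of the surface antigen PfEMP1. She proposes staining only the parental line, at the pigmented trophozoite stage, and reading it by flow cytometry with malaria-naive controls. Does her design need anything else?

The fluorescence in this assay comes from serum IgG attaching to any antigen exposed on the infected cell, followed by a labeled detection antibody. The parental signal is thus a sum over PfEMP1 and everything else.

Trouble starts when someone tries to split that sum. In 3D7 and E8B, about twice as much immune IgG binding survives var knock-down as survives loss of SBP1, a protein involved in exporting PfEMP1, probably because the knock-down is incomplete. If I were asked for PfEMP1's share, I would add an SBP1 knockout or a lightly trypsinized 3D7 knock-down and quote both answers where they disagreed.

But she is asking about total surface IgG. No modified line enters that calculation, and the identity of the antigens left on the knock-down has no bearing on which villages have more antibody.

Her design stands. I will stain parental cells with sera at 1:10, subtract the uninfected-cell geometric mean from the infected-cell value, take off the naive mean, and compare the two groups.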